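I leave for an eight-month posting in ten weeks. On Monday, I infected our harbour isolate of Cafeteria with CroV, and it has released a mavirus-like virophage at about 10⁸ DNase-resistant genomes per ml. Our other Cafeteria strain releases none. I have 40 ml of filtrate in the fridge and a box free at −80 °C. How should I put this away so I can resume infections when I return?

Use that box for cloned carrier cells. Frozen particles reportedly stop being infectious, and reinducing the harbour isolate may give different variants.

Within two weeks, filter twice at 0.22 µm and inoculate your other strain at several doses, without CroV. Allow a week for integration, passaging 1 ml into 20 ml every other day. Find a culture whose washed cells show 0.1–0.3 polymerase B copies per genome by qPCR. Clone it across several plates at 0.3 cells per well, screen a week later, and cryopreserve the positives and unmodified strain by a tested method. Ask someone to renew your refrigerated CroV every few months.

On returning, induce a clone with CroV at a multiplicity of infection (MOI) of 0.01–0.1 and filter twice after at least 90% die. Amplify once in unmodified cells, with CroV at MOI 0.1 and virophage at no more than 0.01 to avoid inhibiting it.

Try that recovery in replicate before leaving, and sequence the product. The freezing report lacks measurements, so test some thawed filtrate alongside.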